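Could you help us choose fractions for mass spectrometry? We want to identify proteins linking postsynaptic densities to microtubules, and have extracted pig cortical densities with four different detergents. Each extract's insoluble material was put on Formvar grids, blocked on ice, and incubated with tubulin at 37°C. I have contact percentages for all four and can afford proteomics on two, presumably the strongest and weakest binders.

First repeat the assay with an extra block just before tubulin, using 10% goat serum containing protease inhibitors for 15 minutes at 37°C. Your ranking may partly reflect microtubules adhering to Formvar, which can stay sticky in the warm after blocking on ice. Merely warming in buffer would not mask that surface. How much this distorts percentages is uncertain, so compare blank grids with and without the extra block, extending it until almost no microtubules remain. Then choose your two fractions from the new counts, judged against identically blocked latex beads of similar size.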